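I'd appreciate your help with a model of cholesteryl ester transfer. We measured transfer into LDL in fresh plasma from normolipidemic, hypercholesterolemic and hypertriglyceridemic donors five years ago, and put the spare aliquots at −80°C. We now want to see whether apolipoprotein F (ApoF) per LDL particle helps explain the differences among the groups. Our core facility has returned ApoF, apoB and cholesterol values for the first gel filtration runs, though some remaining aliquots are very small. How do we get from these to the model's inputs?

Your transfer rates were measured while ApoF was still on LDL. Five years of freezing will have released most of it into a species eluting near 96 kDa. If you feed the model only what remains in the LDL fractions, ApoF may seem irrelevant whatever its true role. The input you need is:

**ApoF per particle = (moles in the LDL peak + moles in the 96 kDa peak) / moles of apoB in the whole LDL peak.**

1. Combine scarce aliquots from donors with similar lipids, keeping storage times comparable across groups. Each pool counts as one replicate.
2. Record lipids, then use a 0.45 µm filter. Filtration spares ApoF but may take out half the triglyceride.
3. Have the core apply 250–500 µL to a tandem pair of Superose 6 columns and collect 1 mL fractions.
4. Request ApoF readings on all fractions, starting before LDL and ending beyond albumin. Extend or repeat any earlier runs that stopped short, since they will have missed most of your numerator.
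5. Assign LDL using cholesterol and 96 kDa using standards, and let the minima in the ApoF curve define three peaks.
6. Total concentration times volume for each, convert to moles, and use the equation above. The middle peak, at 470 kDa, is HDL-associated and apparently stable, so it contributes nothing. Count apoB across all of LDL, or the ratio will be too high.
7. Measure ApoF in unfractionated plasma and investigate column losses above about 10%.

Expect hypercholesterolemic LDL to carry roughly double the normal amount per particle. Hypertriglyceridemic samples may have none detectable even with both peaks counted, so that alone does not signal a failed run.

Enter the results as reconstructed group estimates. The approach has had little validation and may not recover each donor's original value. A newly drawn sample is a worthwhile control, as it should show no peak at 96 kDa.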